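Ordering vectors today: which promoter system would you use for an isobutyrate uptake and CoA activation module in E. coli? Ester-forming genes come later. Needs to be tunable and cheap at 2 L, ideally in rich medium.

I'd use the rhamnose promoter, rhaBAD, on a p15A vector. It is tight and moderate in strength, which helps when excess transporter is toxic and the ligase can drain free CoA. It also leaves IPTG control and a ColE1 vector available for later genes.

Even uninduced, leak plus trace acids in rich medium might trap CoA, though this is untested for isobutyrate. If cloning keeps failing, put the ester-forming acyltransferase on the same plasmid and supply its alcohol to release CoA.

Titrate from about 0.05 to 2 mM L-rhamnose in LB or glycerol-based TB, avoiding glucose, which represses it. A host that cannot consume rhamnose keeps induction steady and cheap at 2 L, and one lacking both rhaB and rhaT gives the most graded response.

Arabinose is cheaper and a good choice in a non-consuming host such as BW25113, though low doses give mixed on and off populations. If you expect to feed glucose, choose a tet promoter instead, with about 2 to 200 ng/mL anhydrotetracycline.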